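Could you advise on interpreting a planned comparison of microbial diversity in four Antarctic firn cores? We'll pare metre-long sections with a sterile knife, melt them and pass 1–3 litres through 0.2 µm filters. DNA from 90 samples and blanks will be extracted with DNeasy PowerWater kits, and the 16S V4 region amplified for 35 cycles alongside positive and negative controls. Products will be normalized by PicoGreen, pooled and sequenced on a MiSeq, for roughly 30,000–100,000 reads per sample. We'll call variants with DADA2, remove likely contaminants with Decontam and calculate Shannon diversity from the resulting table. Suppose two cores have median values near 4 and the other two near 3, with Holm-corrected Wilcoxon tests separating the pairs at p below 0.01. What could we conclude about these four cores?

Your read counts vary about threefold, and deeper sequencing finds more rare variants. Shannon diversity, however, depends mainly on the commoner ones, and at these values it levels off within a few thousand reads. Going from 30,000 to 100,000 should shift it by roughly hundredths of a unit, far short of your gap, even if read depth tracked core identity.

You could conclude that two cores hold more diverse 16S assemblages than the other two. With natural logarithms, that is about 55 versus 20 equally abundant variants, a 2.7-fold difference reflecting richness, evenness or both. Report it with each core's spread and the corrected tests.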